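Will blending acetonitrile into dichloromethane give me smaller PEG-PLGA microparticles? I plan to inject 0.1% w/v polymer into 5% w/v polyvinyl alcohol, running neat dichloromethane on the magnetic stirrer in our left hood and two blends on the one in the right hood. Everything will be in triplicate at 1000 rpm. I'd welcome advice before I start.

Run all three solvents on one stirrer, with the same bar, vessel and needle. Two stirrers reading 1000 rpm can by themselves put mean diameters about a third apart, which your layout would attribute to acetonitrile. Triplicates won't expose that. We know this only for one pair of models and can't yet say why it happens. To pool across your hoods, you'd first need three neat dichloromethane batches per stirrer, with both gap and batch scatter well below the solvent effect you care about. Until then, make everything on the left-hand unit.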